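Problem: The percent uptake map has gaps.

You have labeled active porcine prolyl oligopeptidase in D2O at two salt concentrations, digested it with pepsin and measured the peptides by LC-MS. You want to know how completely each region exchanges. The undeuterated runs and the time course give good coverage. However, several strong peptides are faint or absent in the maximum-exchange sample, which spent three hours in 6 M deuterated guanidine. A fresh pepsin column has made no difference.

Likely cause: The enzyme may have cut itself during that incubation. Guanidine need not inactivate every molecule at once, and those that unfold first may become substrates for the rest, even though this enzyme normally accepts only short peptides. Changing the quench or digestion cannot undo the earlier damage.

Remedy: Remake the control with and without inhibitor.

1. Saturate the folded enzyme with a tight-binding active-site inhibitor before it meets denaturant. Start with a 13-fold molar excess for 30 minutes at 25 °C, and confirm inhibition by activity assay.
2. Give a second aliquot solvent alone. A covalent inhibitor can hide the catalytic peptide at its usual mass, so this tube supplies that peptide if it survives.
3. Dilute both into deuterated buffer containing reductant and 6 M deuterated guanidine, at the deuterium fraction used for labeling. Incubate for about three hours at 25 °C.
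4. Quench and analyze both like your samples, for example at pH 2.5 with 2 M guanidine and 20 mM DTT.
5. Calculate percent uptake as 100 × (m − m0)/(mFD − m0), using the labeled (m), undeuterated (m0) and fully deuterated (mFD) centroids. For vulnerable peptides, take mFD from the inhibited tube.

Verification: The evidence is qualitative, and the mechanism, extent and necessary dose are unsettled, so compare intensities in both tubes with the undeuterated reference. Self-cleavage is indicated when the lost peptides contain proline or alanine and return with inhibitor. Losses in both tubes suggest incomplete inhibition, aggregation or altered pepsin digestion. To find new termini, search an undeuterated mock control without cleavage restrictions. Peptides present in both tubes should have matching centroids.

If a peptide still has no usable control, report its uncorrected uptake, which remains comparable between salt concentrations.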